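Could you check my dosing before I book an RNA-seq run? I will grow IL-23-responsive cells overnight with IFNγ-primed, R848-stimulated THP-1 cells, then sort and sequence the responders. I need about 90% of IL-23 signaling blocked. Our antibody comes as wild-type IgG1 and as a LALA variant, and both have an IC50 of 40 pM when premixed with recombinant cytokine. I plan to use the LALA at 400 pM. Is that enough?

That dose could leave you sequencing cells that are only half blocked. Cytokine secreted continuously beside responders appears harder to neutralize than premixed cytokine. Wild-type IgG1 compensates by anchoring to CD64 on the producers and should stay near 40 pM. LALA cannot, so expect roughly 400 pM, within 200-800 pM.

Assuming a Hill slope of one, 90% inhibition takes nine times the IC50, or about 2-7 nM. The evidence for this shift is narrow, so titrate down from 80 nM in your co-culture before fixing the sequencing dose.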